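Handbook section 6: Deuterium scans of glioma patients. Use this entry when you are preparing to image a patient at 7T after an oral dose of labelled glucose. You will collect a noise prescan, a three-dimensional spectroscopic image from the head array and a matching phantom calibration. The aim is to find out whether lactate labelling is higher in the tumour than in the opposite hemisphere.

1. Have facilities approve switching off the main lighting breaker, because patient monitoring, oxygen monitoring, ventilation, intercom and emergency lighting must remain available.
2. Warn the patient, then switch that breaker off. This reduces the receive noise that lighting can add. The ordinary switch probably leaves some, although that inference rests on one room and the cause is unsettled.
3. Keep it off for prescans and imaging, restoring light before the patient comes out.
4. Scan the phantom with the breaker off too, as a precaution, because calibration assumes similar noise covariance.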